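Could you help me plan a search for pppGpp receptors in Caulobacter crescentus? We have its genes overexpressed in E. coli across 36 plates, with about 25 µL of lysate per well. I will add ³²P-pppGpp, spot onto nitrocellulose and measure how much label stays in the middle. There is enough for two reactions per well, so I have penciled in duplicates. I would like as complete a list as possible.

The usual approach is to screen with probe alone and challenge only the hits with GTP, which leaves overlooked proteins untested. Host GTP-binding proteins retain pppGpp, and overexpressed ones can broaden a plate's distribution enough to hide a selective receptor.

Spend your second reaction on a complete pass with 100 µM unlabeled GTP, which should suppress that interference. Keep the plain pass, because competition also removes real targets that bind both nucleotides.

Pilot with empty vector, a GTPase and a known selective binder. Adjust GTP if needed until the first two drop and the third stands clear. Then combine 10 µL lysate with 10 µL of roughly 0.2 nM probe, with or without GTP, wait 10 minutes at room temperature and spot 2 µL.

Score each plate and condition separately, without added controls: Z = (fraction bound − mean)/standard deviation. Pursue wells exceeding 2.5 in either, examine their raw fractions and confirm with purified protein.

This design has not been compared with duplicates. Counting confirmed binders found only with GTP will show what that pass added.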